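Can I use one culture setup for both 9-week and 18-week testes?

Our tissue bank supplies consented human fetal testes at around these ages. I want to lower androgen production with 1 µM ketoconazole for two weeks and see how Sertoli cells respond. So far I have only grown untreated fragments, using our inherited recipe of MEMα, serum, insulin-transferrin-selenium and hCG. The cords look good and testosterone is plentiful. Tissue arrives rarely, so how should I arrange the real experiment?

Accepted answer: One setup will do, but take the hCG out of the shared recipe first. It can mask ketoconazole's effect, probably because stimulated Leydig cells make up for a partial enzyme block. You could end up studying Sertoli cells that were never short of androgen. Even at 18 weeks, unstimulated tissue should make enough testosterone for inhibition to show in a two-week pool.

1. Make MEMα with 10% fetal bovine serum, 2 mM glutamine, 2 mM pyruvate, and 1× each of insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin. Leave out LH too.
2. Cut 1 mm³ pieces and share each donor's tissue among vehicle, 1 µM ketoconazole and a separate responsiveness control with 1 IU/mL hCG. Match DMSO at 0.1%.
3. Grow them in 40 µL hanging drops for 14 days. Change the whole drop every 48 hours, saving each piece's medium in its own tube.
4. Assay testosterone and androstenedione by LC-MS/MS. Work out percentage suppression as 100 × (1 − treated/that donor's vehicle mean), and run paired tests at each age.
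5. Confirm the fall before going further. Expect to lose around two thirds of the testosterone at 9 weeks but under half at 18. If suppression is weak, try a dose series while watching cords, cleaved PARP and BrdU, since 10 µM can disrupt cords.
6. Measure secreted AMH, inhibin B and INSL3, as normal staining can hide altered function. Use 1 µM flutamide to see whether blocking the receptor gives similar changes.

If the older Sertoli cells seem unaffected, remember that they probably had a milder deficiency.

Labs do not all get the same results, and nobody has established a low hCG dose that avoids masking. If you want to retain it, run vehicle and drug both with and without it, and keep it only if suppression survives.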